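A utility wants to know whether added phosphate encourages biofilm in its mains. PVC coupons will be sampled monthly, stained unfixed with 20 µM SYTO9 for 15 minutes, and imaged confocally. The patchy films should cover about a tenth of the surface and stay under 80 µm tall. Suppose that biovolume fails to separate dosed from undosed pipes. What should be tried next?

This measurement registers only material that something applied from outside can reach. When delivery is the limit, a small response says little about what lies within. A greasy insecticide can seem inactive against citrus psyllids until a trace of surfactant is added, probably because it enters their waxy surface poorly.

Here the dye must enter dense clusters. If phosphate enlarges them, more of their contents may go unseen, and the utility could wrongly conclude that dosing has no effect.

Even films this sparse can hold clusters that stain only as shells, probably through poor penetration, leaving biovolume flat while cells multiply four- to tenfold. The next step is therefore to examine XZ and YZ sections through the largest clusters. From then on, split each coupon, imaging one piece and sonicating the other for three minutes in filtered, dechlorinated water. Scrape, rinse, pool, and measure cell counts and intracellular ATP. If these rise while clusters look hollow, use them to judge the phosphate and report biovolume as a lower bound.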